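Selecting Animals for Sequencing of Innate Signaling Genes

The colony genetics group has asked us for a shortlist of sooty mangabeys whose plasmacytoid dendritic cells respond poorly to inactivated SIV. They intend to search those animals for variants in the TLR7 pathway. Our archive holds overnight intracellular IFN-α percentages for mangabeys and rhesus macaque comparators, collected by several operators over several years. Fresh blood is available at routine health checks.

Simply picking the lowest percentages could send normal responders for sequencing. Mangabey IFN-α starts fast and subsides before the macaque response does, so a late secretion block leaves little to stain.

1. Look up when brefeldin A went into each culture. Rank only runs blocked at about 2 hours, because low values after an 8-hour block may reflect cytokine that had already been released.
2. Flag blood that waited several hours. This may depress mangabey responses, although the effect is not well established.
3. Retest candidates on freshly drawn cells, adding 10 µg/mL brefeldin A at hour 2 and harvesting at hour 18, so that the early output is retained. Include negative controls and 10 µM CL097 to expose background or assay failure.
4. Allow for ordinary variation, since responsive mangabeys range from roughly 15% to 60%.
5. Before listing an animal, measure IFN-α mRNA in unblocked cultures at 2, 4, 8 and 18 hours, and try blocks at 2, 4 and 8 hours on that same draw. Strong early transcription argues against the sensing defect that the geneticists are seeking.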